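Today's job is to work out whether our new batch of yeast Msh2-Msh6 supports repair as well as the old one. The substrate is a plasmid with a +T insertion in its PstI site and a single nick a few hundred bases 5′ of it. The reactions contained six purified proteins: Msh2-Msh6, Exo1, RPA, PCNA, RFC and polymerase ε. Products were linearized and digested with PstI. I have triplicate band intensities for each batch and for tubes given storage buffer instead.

Can I read these fragments as repair? With a +T site, I would hesitate if active Mlh1-Pms1 were present. PstI nicks the strand without the insertion, and a nearby endonuclease nick opposite it can break unrepaired DNA. That situation calls for a background tube lacking only polymerase.

My protein list has no Mlh1-Pms1, however, and the starting nick is hundreds of bases away. Nothing supplies the second cut within about five nucleotides of the mispair, so the usual reading holds.

The buffer tubes are also a suitable baseline. With polymerase δ, removing Msh2-Msh6 can release strand displacement, and I would want the mispair-binding mutant F337A instead. Polymerase ε does not displace strands, so these tubes simply estimate background such as nonspecific Exo1 excision followed by filling.

I will calculate 100 × fragments / (fragments + full-length linear DNA) for every lane and subtract the mean buffer value. Then I will compare the two batches, showing the raw values and the spread of the triplicates. No extra reactions are needed.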